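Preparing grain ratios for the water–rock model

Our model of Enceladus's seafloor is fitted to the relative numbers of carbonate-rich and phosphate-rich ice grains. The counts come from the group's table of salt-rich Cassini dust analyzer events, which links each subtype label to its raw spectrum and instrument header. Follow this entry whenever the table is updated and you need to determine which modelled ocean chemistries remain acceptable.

1. Mark every event as impact-triggered or ion-triggered from its header. Ion triggering usually cuts off Na⁺. Carbonate grains remain identifiable by their clusters, but phosphate grains may never enter the table, which inflates the raw carbonate-to-phosphate ratio.
2. Test whether phosphate favors impact triggering. If a share f of the table is impact-triggered, the probability that all k phosphate events are so by luck is f^k. Use the binomial tail if there are exceptions.
3. If luck is implausible, recount both subtypes among impact-triggered events and divide carbonate by phosphate. This is the essential step, because the ratio can fall to around a third. Scaling the old ratio by f is only approximate, since carbonates may have their own trigger mix.
4. Fit the model to this ratio with its counting uncertainty, then repeat with the raw ratio. The restriction assumes both subtypes trigger on impact equally readily, so flag chemistries accepted in only one fit.
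5. Reclassify copies of complete spectra cut just above 23 u. The loss is inferred from few grains and needs this direct check.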